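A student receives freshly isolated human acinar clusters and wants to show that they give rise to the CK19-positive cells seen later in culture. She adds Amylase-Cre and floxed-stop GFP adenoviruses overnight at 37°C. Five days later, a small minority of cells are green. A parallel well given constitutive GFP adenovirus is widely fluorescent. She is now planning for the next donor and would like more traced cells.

Human acinar cells rapidly silence amylase at 37°C, but at 4°C they retain their identity and remain open to adenoviral transduction.

**1. Why did so few cells acquire the lineage label?**

The bright control shows that adenovirus can reach them. The likely explanation is that the Amylase promoter faded during delivery, leaving many cells without enough Cre. Extra time in the incubator would only let it fade further.

**2. What should she do with the next preparation?**

She should expose it on isolation day to both vectors, each at MOI 100, in serum-free medium overnight at 4°C. She should then wash it and culture it with 5% serum at 37°C. The exposure must be long as well as cold. Vector probably accumulates overnight, allowing Cre production as soon as the cells warm.

**3. How should she judge success?**

She should count green cells per nucleus after five warm days, hoping for nearly 30%. That expectation rests on little evidence, so she should include warm overnight transduction of the same donor's cells.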